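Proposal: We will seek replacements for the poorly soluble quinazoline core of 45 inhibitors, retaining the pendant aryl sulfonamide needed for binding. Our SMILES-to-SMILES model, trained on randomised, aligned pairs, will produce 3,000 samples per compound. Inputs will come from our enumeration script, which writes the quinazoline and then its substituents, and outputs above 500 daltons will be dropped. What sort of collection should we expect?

Review: You want one part of each input kept and another changed, yet the model receives only a sequence, in which something has to come first. A generator that writes left to right, having learned from pairs that often begin alike, probably acquires the habit of copying openings and editing what follows. Position then acts as an instruction, intended or not.

Your script puts the quinazoline in the sheltered position and the sulfonamide in the exposed one. I would expect many quinazolines with altered binding groups, and you might wrongly decide that few replacement cores exist.

Lead with whatever should survive. For ordinary analogue work that is the shared core, but here it is the aryl sulfonamide. Define it as a substructure query, shuffle the numbering with RDKit's RenumberAtoms, and write strings with canonical=False. Keep one per inhibitor whose opening atoms match the query, as judged from _smilesAtomOutputOrder. Since the benefit for core replacement is unmeasured, run a few compounds in both orders at 3,000 samples, looking for more distinct new cores that still carry the sulfonamide.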